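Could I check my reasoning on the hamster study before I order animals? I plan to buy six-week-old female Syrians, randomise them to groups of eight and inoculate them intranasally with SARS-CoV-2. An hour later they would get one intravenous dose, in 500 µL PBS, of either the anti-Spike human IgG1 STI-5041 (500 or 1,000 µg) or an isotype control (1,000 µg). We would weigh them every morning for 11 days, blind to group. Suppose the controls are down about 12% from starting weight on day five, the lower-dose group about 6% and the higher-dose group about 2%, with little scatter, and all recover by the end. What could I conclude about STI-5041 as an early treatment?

You could conclude that a single dose of STI-5041, given an hour after exposure, reduces weight loss in these hamsters in a dose-dependent way, with nearly complete protection at 1,000 µg. With eight per group and little scatter, 12%, 6% and 2% would be convincingly different, and randomisation and blinded weighing make that comparison trustworthy.

I did wonder whether injecting that much human antibody could itself make young hamsters lose weight or stop growing. But for an animal of roughly 100 g, your top dose is about 10 mg/kg, which is ordinary for an antibody, and 500 µL is about 5 mL/kg, a tolerable intravenous volume. Any immune response to the human protein would take around a week to develop, too late to explain day five. More decisively, your controls get the same volume and as much IgG as the high-dose group, so any general cost of the injection is shared. And if STI-5041 itself were making them ill, doubling it should worsen the weight loss, whereas you would be seeing the opposite. So that doesn't change the reading.

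Since everyone recovers, the benefit you would be showing is milder illness. I'd write it up as dose-dependent protection against SARS-CoV-2-induced weight loss when given one hour after inoculation, keeping that timing in the claim. Your reasoning is sound, and I'd go ahead and order the animals.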